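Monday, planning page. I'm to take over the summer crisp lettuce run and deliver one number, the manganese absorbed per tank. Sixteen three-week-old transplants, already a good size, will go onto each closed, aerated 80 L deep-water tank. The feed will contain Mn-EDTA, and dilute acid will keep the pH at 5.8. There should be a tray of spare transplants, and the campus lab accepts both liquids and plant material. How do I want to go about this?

The routine answer is manganese in minus manganese left, and here that would give me about twice what the lettuce holds. In closed, aerated deep-water lettuce, around half the supply fails to turn up in either plants or solution. The chelate and steady pH don't prevent it, and counting roots doesn't close the gap. I can't simply divide by two, either, as the missing share goes from nothing to over half depending on the system. So my number has to come from the plants.

On planting day, I'll dry, weigh and analyze a few spare transplants. They're too big for me to ignore what they already contain.

At harvest, I'll take four whole plants per tank and separate young leaves, mature leaves, stems and roots. A quick sample of inner leaves would read low, because mature leaves can have two to six times their manganese concentration. Everything gets dried at 80 °C until the mass is steady, then weighed and analyzed for manganese and potassium, with a known reference material in the batch.

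For each plant, I'll multiply grams of each part by its mg/g and add them up. Then I'll average, take off the mean transplant content, and multiply by sixteen. That is my uptake.

I want the solution side as well. I'll have the first fill, refills and final solution analyzed instead of trusting the recipe, and I'll log all volumes, acid included. Starting amount plus additions minus remainder gives depletion.

If tissue and depletion land within about 10%, depletion is usable for this setup. If potassium and manganese are both off, I'll go back over my volumes and drying. If it's just manganese, I'll enter the difference as "unaccounted for." Writing "precipitated" would be passing off a guess as a finding.

Today I'll reserve the oven and ask the lab for two tissue batches, one at planting and one at harvest.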